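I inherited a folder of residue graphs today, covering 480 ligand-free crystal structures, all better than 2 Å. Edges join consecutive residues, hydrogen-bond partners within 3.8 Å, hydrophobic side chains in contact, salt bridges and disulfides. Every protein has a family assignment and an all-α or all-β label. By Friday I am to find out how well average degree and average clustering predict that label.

Do these need rebuilding first? I would worry if edges meant Cα atoms within 7–8.5 Å, because such generous distances make triangles in sheets as well as helices and blur the two averages. Then I would scan for the narrow window around 5.5 Å.

But these edges already represent chemical interactions, and 3.8 Å sits comfortably within the working range for hydrogen bonds. I'll use the graphs as supplied, compute both averages, fit an ordinary logistic regression and report each class's accuracy on families excluded from fitting.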